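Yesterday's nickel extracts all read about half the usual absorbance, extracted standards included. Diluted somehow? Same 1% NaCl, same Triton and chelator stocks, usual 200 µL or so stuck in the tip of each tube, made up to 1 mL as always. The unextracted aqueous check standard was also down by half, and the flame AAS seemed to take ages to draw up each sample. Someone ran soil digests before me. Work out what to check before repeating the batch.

Your best bet is a partly blocked nebulizer or uptake capillary, probably from particles in the soil digests. The aqueous check standard never went through the extraction but fell by the same amount, and slow uptake means less sample reaches the flame. Your extracts are probably fine, so keep whatever is left.

First, measure uptake by aspirating water from a small measuring cylinder for a minute. Compare it with the logbook or manual, with roughly 4 to 8 mL/min being typical. If it is low, replace the capillary tubing, checking for kinks and a loose connection that could draw air. If it stays low, turn off the flame and clean the nebulizer as the manual directs, using only the approved cleaning wire. Then reoptimize its setting with a nickel standard, since the previous user may also have changed it.

If uptake is normal but absorbance remains low, look for an uneven flame and deposits in the burner slot. Clean the cooled burner, rinse the spray chamber, and check the impact bead if fitted. Make sure the drain trap is filled before relighting. After that, check burner height and alignment, gas flows, and that the lamp is peaked at 232.0 nm with a 0.2 nm slit. A nebulizer that won't clear needs replacing.

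Once the aqueous standard is back within about 10% of its usual absorbance, reread one extracted standard. If that has recovered too, rerun the remaining extracts with their standards and a blank, since soil residues can carry over nickel. Don't just double yesterday's readings, as a partial blockage can drift. With under 1 mL left, you have only seconds of aspiration, so shorten the read time or dilute all extracts and extracted standards equally with your usual diluent.

You only need to repeat the extraction if too little remains or the extracted standards still read low. Ask for future soil digests to be filtered and followed by several minutes of dilute nitric acid and water.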